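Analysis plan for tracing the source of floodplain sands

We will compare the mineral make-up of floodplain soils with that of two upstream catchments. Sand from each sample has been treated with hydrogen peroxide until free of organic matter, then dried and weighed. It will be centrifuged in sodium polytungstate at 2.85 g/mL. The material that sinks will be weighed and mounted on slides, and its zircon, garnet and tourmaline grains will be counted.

Soil saturated with sodium releases organic matter as its salt is washed out. For that reason, heavy fractions intended for carbon and nitrogen budgets are dried unwashed and weighed with their residue.

Our sands have already been stripped of organic matter, and the measurements concern insoluble grains, so this loss cannot affect them. We will follow normal practice and rinse each heavy fraction with deionised water until it is free of salt, retaining every grain. We will then dry it, report its mass as a percentage of the starting sand, and prepare the slides.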